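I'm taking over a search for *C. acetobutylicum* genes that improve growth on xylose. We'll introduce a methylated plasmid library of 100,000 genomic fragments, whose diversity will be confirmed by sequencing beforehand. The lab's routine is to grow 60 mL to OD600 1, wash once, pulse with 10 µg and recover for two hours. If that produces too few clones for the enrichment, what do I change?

A poorly made library would be the natural suspicion, but the sequencing will have ruled that out. That leaves the recipients, which our routine grows to a high density before asking them to take in DNA. A plentiful crop of cells isn't necessarily a receptive one. Transformation can drop off as growth proceeds, perhaps because entry gets harder, though that hasn't been tested.

Our OD600 1 cells might deliver around 20,000 clones a pulse. The enrichment would still produce winners, but from a fraction of the library, and I could miss the most useful fragment without knowing it.

My next move would be to stop growth at OD600 0.2–0.25 and use 320 mL, about five times our usual amount. I'd give the cells two cold anaerobic washes, take them up in 1.6 mL, add DMSO to 10% and extend recovery to four hours. Other groups have had mixed success, so I'd first run early and late cells side by side with the empty methylated vector. I'd match cell concentration and recovery time, so that extra divisions can't pass for better uptake.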